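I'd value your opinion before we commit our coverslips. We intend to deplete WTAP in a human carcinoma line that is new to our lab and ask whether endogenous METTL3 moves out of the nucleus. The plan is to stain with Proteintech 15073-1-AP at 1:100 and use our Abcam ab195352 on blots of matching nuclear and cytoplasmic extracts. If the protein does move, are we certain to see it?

You have good grounds to expect so. In cultured cells, 15073-1-AP shows the cytoplasmic METTL3 that builds up when WTAP is depleted. Staining with ab195352 would largely overlook it, although that antibody reports both pools on blots. You have put each where it works.

An unfamiliar line still needs its own controls, so organize the work like this:

1. Add METTL3 knockdown to both the control and WTAP-depleted conditions. Fluorescence outside the nucleus is credible when removing METTL3 diminishes it.
2. Run your extracts with purity markers. If the images show an empty cytoplasm but an uncontaminated cytoplasmic extract has a distinct band, the stain has missed protein. If neither assay changes despite good WTAP depletion, your line may simply respond weakly.
3. If transfection is practical, express Myc-tagged METTL3 and look for the same redistribution with anti-Myc.

Those steps will confirm the result in your cells, and there is no need to audition other antibodies. Go ahead with 15073-1-AP at the dilution you chose.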